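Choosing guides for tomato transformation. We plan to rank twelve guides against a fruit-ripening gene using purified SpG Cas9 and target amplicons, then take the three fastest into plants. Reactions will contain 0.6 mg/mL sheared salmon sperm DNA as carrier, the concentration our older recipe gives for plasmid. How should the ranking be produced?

1. First compare no carrier, plasmid and salmon DNA, both at 0.6 mg/mL, using two guides. This much salmon DNA leaves SpG without detectable product where plasmid allows slow cutting, so good guides would tie with bad ones.
2. Measure the fraction of total amplicon cut at 1, 10 and 120 minutes, to capture speed and extent.
3. If carriers disagree or nothing cuts, test each at 0.2, 0.05 and 0.01 mg/mL, as less may restore signal.
4. Rank all twelve at one dose giving measurable cleavage, and pick three on amplitude and rate together.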